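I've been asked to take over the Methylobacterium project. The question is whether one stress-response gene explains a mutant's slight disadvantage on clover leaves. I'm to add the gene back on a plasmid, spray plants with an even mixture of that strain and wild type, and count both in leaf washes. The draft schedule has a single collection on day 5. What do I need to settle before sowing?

I should extend sampling well into the population plateau and express the gene from its own promoter. Day 5 can stay as a measure of the defect, but I won't reject a construct on it.

My reason is that plasmid rescue lags in another leaf competition system. Mild effector mutants of Pseudomonas syringae infiltrated into bean are already losing after a few days, while recovery with the plasmid takes roughly two weeks. A sprayed commensal on clover need not do the same, but leaving room for it only costs some pots and about nine days.

I also need the mutant with empty vector, competed against wild type on separate plants. Otherwise, I could mistake a defect that fades naturally for rescue. For each mixture I'll plate the spray suspension, then divide each recovered mutant-to-wild-type ratio by that starting ratio. Total counts will tell me where growth flattens.

I'll sow for triplicate collections on days 5, 9 and 14, with spares and a repeat run, and call it rescue if the complemented index is significantly above the control at the plateau.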